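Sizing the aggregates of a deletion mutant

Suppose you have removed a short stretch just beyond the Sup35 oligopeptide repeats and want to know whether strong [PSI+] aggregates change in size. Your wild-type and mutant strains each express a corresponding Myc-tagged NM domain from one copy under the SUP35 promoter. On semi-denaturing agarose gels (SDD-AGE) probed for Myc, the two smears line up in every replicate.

The usual approach treats tagged NM as a passive label and concludes that the deletion does nothing. Its flaw is that NM joins the aggregates and can change them enough to erase a real size difference. One copy, a native promoter and a matching deletion do not prevent this, and replicates simply repeat the error. The fragment may recruit chaperones more readily than the whole protein, but that is unproven.

Begin with the deciding experiment. Compare wild type and mutant without any tracer by SDD-AGE, at matched protein levels, using an antibody against Sup35. Until then, report only that no difference was detectable in the presence of NM-Myc. Evidence for masking is confined to one deletion in one prion variant and background, so your smears may still coincide.

If later work requires a tag, place a small epitope between the M and C domains of full-length Sup35, including the deletion where appropriate. Run the tagged and tracer-free pairs on one gel. Accept the construct only if the difference retains its direction and roughly its magnitude.

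For chaperone measurements, heat aliquots of lysate in SDS at 53°C and 100°C. The Sup35 signal entering a polyacrylamide gel from the first, divided by that from the second, is the soluble fraction, s. Capture the validated protein and calculate binding as co-captured chaperone / [captured Sup35 × (1 − s)].

Finally, check a slight or absent shift in tracer-free cells. Deplete heritable seeds with 3 mM guanidine hydrochloride for about 12 hours, stopping short of curing, then wash and count seeds during recovery. Provided conversion is unchanged, slower recovery with larger aggregates and more soluble protein indicates impaired fragmentation. Steady-state counts can miss this defect, while a weakened Hsp104 allele can make it easier to see.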